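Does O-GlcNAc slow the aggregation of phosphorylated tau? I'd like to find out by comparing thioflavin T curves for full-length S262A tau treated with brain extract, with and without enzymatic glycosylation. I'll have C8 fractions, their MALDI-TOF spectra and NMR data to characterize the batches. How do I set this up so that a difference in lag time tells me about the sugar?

You need sugar-rich tau, because incomplete glycosylation dilutes any effect. Glycosylate, enrich on C8, recycle the poor fractions, and then add extract. Although heavy ERK2 phosphorylation improves glycosylation about 1.4-fold, phosphorylated tau shows no C8 enrichment by MALDI-TOF, on the limited evidence available. Unphosphorylated tau does enrich.

Your batches will have similar phosphate totals, but sugar at S400 lowers extract phosphorylation of S404 by nearly a third, so a changed lag could reflect that too. Enrich first, and measure sugar content and site occupancies before interpreting the curves.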